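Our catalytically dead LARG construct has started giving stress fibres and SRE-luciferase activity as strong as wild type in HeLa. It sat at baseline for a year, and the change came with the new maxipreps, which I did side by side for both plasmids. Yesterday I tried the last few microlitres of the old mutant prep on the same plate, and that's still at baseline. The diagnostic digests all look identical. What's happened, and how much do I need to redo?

Your new mutant maxiprep almost certainly contains wild-type plasmid, through a swap, inoculation from the wrong stock or cross-contamination. A diagnostic digest won't distinguish a point mutant unless the mutation changes one of the sites.

1. Sequence both new preps across the mutation, along with any remaining old prep. Clean wild-type sequence in the mutant tube means a mix-up, while double peaks mean a mixture. If your new wild type is also active, a simple reciprocal swap is unlikely.
2. Rescue the old mutant today by retransforming it. Even if the tube looks empty, rinsing it with 5 to 10 µl of water should recover enough. Failing that, streak out an original glycerol stock.
3. Grow a single colony, prep it separately from wild type, sequence the whole plasmid and make a fresh glycerol stock. Confirm that it is at baseline in one SRE assay.
4. If the suspect prep reads as pure mutant, get whole-plasmid sequencing and check the raw reads for a wild-type minority. Replace the prep either way.

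You only need to repeat experiments that used the new mutant prep, and check any constructs or lines derived from it. The previous year's results stand, and data from the new wild-type prep are fine once it is verified, unless their interpretation depends on the mutant control.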